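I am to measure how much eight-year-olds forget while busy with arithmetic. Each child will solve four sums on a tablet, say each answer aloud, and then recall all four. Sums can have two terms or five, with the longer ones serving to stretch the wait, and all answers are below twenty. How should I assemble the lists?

I will be reading recall as a measure of waiting, yet the items also differ in how they are produced. When a second property feeds a score, groups unequal in that property can hide a real difference. In hippocampal slices, neurons that have switched on the gene Fos give less fluorescence per spike, for unknown reasons, so imaging probably understates their firing.

My second property is the length of an answer's own sum. That adds nothing to its wait, but children recall long-sum answers worse even with position balanced. If every list held two sums of each length, the answers waiting longest would mostly be the easier ones, and I would underestimate forgetting.

So I need a separate estimate of that cost. I will draw each sum's length independently, allowing zero to four long sums per list, and score against the answer the child gave. I will compare delays only at the same position and own length, and fit one term for own length and another for subsequent long sums.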